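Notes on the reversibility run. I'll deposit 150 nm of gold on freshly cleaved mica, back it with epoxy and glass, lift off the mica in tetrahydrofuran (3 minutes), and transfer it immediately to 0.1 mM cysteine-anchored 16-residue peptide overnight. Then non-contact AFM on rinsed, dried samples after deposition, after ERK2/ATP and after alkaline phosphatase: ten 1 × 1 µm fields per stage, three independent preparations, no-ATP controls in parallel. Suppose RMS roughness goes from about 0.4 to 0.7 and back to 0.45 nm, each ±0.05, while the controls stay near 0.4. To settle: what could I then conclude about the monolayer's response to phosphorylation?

The first thing to size up is whether gold topography shows through the peptide. It will, since the film is only a few nanometres thick at most, and template-stripped gold could supply much of your 0.4 nm baseline. However, independent roughness contributions add in quadrature, so reaching 0.7 nm takes roughly 0.57 nm of new height variation. The gold would have to acquire that only when ATP was present, then lose it with phosphatase. Fixed bumps cannot do this, and any lingering effect of three minutes in tetrahydrofuran on the epoxy would appear in your controls too.

Adsorbed enzyme deserves a similar calculation. Roughly 2% coverage by 4 nm particles would supply the extra roughness, so little is needed. But your no-ATP samples see the same kinase and stay flat, and adding a second protein lowers the roughness, which argues strongly against ordinary fouling. Protein held specifically by the phosphopeptide remains possible, although it would itself be a response to phosphorylation. It should appear as hundreds of distinct particles per field, so your existing images can help distinguish it from a change in film texture.

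The 0.3 nm rise is about six times your stated spread, and the fall recovers roughly 80% of it. The remaining 0.05 nm is comparable to the spread, so it is no evidence of an irreversible component.

You could reasonably conclude that phosphorylation roughens the monolayer surface and that dephosphorylation largely reverses the change, as measured after rinsing and drying. A change in peptide conformation or packing is the likeliest reading if the images lack protein-sized particles. Roughness alone would not identify that structure, give the fraction phosphorylated or establish how the film behaves in solution.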